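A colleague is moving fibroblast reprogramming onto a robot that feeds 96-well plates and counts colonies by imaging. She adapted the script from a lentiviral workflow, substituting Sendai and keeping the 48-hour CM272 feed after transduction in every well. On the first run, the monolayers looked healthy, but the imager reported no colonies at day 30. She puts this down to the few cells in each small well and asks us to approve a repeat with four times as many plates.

A colony appears in these images only after a cell has received reprogramming factors for long enough to change identity. With Sendai, that supply depends on continued replication of the vector's RNA. CM272 induces an interferon response that probably interrupts this replication, and adding it after transduction can abolish colonies in any plate format. An integrated lentivirus has no such dependence, which explains why the feed was useful in the old script.

The larger repeat should not go ahead. More plates help when colonies are merely rare, but here every added well would receive the same suspect treatment.

She should delete the drug feed, establish the untreated Sendai yield on the robot and calculate plate numbers from that. If she wants to retain CM272, she should deliver the factors on episomal plasmids and dose afterwards.

This diagnosis needs checking, since the incompatibility is thinly documented and her run lacked a vehicle control. A few matched wells with and without drug would let her measure OAS1, MX1, MX2, vector RNA and viability during week one. Raised antiviral transcripts and fading vector RNA in healthy treated cells would support it.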